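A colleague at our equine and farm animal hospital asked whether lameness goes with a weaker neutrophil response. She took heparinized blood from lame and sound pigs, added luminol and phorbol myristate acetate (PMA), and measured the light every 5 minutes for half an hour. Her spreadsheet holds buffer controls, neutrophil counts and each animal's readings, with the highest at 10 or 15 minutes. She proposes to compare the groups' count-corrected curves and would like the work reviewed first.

Stimulated blood brightens and then fades, so a recording can measure the height of the response only if it includes the turn. Half an hour fails in horse whole blood, which peaks at roughly 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of readings. Stopping early there makes a slow animal look weak.

These samples came from pigs, and they peaked at the 10–15 minutes expected for that species. Her window includes the peak and the decline after it. She should go ahead as proposed, using these steps.

1. Confirm from the bench record that each assay began within 30 minutes of collection and that the count came from the same draw.
2. Document the mixture. The usual one is 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA, held in darkness at 37.5 °C, with buffer replacing PMA in the control.
3. Plot each stimulated tube beside its control, keeping the existing 30 minutes of data.
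4. Divide every reading by that pig's neutrophil count, since more cells give more light even when activity per cell is unchanged.
5. Declare the whole-curve comparison as primary before testing. Fit a mixed model with group, time and their interaction, a random intercept for each pig, and autoregressive errors. Use AIC or BIC to decide whether age belongs in it.
6. Give peak height and area under the curve as secondary summaries, remembering that they carry much the same information.

Any difference should be described as an association with lameness, because these measurements alone do not establish stress as its cause. There is no reason to repeat the runs. The timing would need a fresh pilot if she changed the species, PMA concentration or temperature.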